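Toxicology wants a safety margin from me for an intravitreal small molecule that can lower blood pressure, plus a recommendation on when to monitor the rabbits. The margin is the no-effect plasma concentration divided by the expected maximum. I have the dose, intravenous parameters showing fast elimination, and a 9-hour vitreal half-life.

Both answers depend on when drug reaches blood. Assuming immediate arrival suggests about 2 hours, yet slow transit could halve the peak and shift it to 10–24, after everyone has gone home.

I'll simulate direct entry and a vitreous → transit → plasma chain, varying the transit rate threefold around the vitreal rate. Experience differs across labs, and early peaks occur, so I'll provisionally use the higher maximum. To check, I'll request monitoring and frequent plasma samples from the first hour through 27 hours. Then I'll fit the transit rate, keeping measured rates unchanged, and recalculate the margin.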